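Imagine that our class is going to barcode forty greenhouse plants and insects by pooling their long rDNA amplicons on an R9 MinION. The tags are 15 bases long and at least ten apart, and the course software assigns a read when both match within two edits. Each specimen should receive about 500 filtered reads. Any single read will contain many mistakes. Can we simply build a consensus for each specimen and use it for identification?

Reads from one template mostly make their mistakes in different places, so together they can outvote them. That reassurance fails when people chase depth by allowing four edits per tag. Samples then mix, and plant consensus error grows about tenfold. Now look at our software. It demands both tags within two edits, and we still expect hundreds of reads each. Under those conditions the vote works well, leaving roughly two errors per thousand bases. So we build our consensuses in the ordinary way and go on to identify the specimens.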